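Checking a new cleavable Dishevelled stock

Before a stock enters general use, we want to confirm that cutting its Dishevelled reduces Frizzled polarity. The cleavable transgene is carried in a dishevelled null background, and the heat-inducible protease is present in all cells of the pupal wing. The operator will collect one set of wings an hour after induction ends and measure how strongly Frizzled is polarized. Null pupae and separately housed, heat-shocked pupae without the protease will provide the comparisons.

Once Dishevelled has been cut, Frizzled polarity falls steadily toward that of a null and does not recover during the next hour. A sample at the end of that hour therefore captures the loss.

Earlier fixation is needed for a passing event such as the release of Prickle, which is absent from nulls and has faded an hour after cleavage. Extra control checks are needed when an untagged copy or adjacent cells are assumed to be unaffected, an assumption that fails when Dishevelled is trapped on wing mitochondria. This test follows Frizzled, has no second copy, and uses separate animals, so the ordinary procedure applies.

1. Collect white prepupae of all three genotypes and age them together. Polarity strength changes during development, so ages must match.
2. Hold the test pupae and protease-free pupae at 38°C for two hours. Direct heat-shock expression of the protease clears junctional Dishevelled in this time, and extending the shock is lethal.
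3. Return them to the rearing temperature for one hour, which lets the decline in polarity develop.
4. Dissect and fix all groups, including the nulls, in one session to keep handling uniform.
5. Stain for Frizzled, and stain a few wings from the same batch for Dishevelled. The latter distinguishes failed cleavage from a failure to respond.
6. Image the same area of each wing with unchanged settings, so that regional differences do not enter the comparison.
7. Calculate polarity magnitude per cell with genotypes concealed, then average per wing. The animal is the unit of replication.
8. Compare the three groups. The protease-free wings show what heat alone leaves intact, and the nulls show the level expected without Dishevelled. Approve the stock on this one time point if junctional Dishevelled is gone and Frizzled polarity has dropped clearly toward the null level.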